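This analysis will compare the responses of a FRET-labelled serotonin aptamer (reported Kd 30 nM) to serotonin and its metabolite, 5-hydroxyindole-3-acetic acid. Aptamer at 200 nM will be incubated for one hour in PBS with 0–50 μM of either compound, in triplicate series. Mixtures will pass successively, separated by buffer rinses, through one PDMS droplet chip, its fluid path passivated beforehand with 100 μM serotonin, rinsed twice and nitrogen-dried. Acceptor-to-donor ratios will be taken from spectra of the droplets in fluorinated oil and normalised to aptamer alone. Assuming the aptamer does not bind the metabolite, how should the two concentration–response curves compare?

The expected shape follows from the binding arithmetic. Because the aptamer concentration is well above the reported Kd, it will take up most of the serotonin at the low end of the series. Half occupancy should fall near 130 nM total serotonin, which is the Kd plus half the aptamer concentration, and occupancy should exceed 95% by about 1 μM. We will therefore use a quadratic binding fit and include several points below 500 nM.

The chip has been exposed to the target itself, so could leftover serotonin make the metabolite look active? Tens of nanomolar would be detectable, but it would have to be supplied continuously to fresh, flowing sample. Serotonin is charged and water-soluble at this pH, so it partitions poorly into bulk PDMS, leaving mainly a small surface deposit. The two initial rinses and the rinses between samples each flush channels of very small volume, and whatever stays bound through them should come off only slowly. Once droplets form, oil separates them from the walls. Any remaining trace would follow run order and appear in aptamer-alone samples too, so it is unlikely to imitate a reproducible, saturating dependence on metabolite concentration.

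The two curves should therefore be clearly different. Serotonin should move the normalised ratio away from 1, upwards if binding brings the dyes together, changing steeply over the first few hundred nanomolar and holding a plateau from roughly 1 μM to 50 μM. The metabolite curve should stay flat at about 1, within replicate scatter, across the whole range.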